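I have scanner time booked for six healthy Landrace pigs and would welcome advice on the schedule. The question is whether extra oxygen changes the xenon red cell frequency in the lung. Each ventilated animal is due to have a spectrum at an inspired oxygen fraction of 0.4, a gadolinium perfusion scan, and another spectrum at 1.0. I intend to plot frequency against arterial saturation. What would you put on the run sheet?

Make arterial oxygen pressure your horizontal axis. Saturation will be near 100% both times, yet you should expect the shift to drop about 2 ppm. More oxygen lowers it in pigs, whereas it rises with saturation in human blood.

Also add a return scan and move perfusion to the end. The cause of the drop is unresolved, and contributions from gadolinium or anesthesia time haven't been excluded. Your present order would tie both to the oxygen step.

1. Ventilate at 0.4 for 20 minutes, take a blood gas and acquire.
2. Repeat at 1.0, with the same inflation.
3. Return to 0.4, verify baseline oxygen pressure and acquire again.

Report the red cell to membrane spacing beside the gas-referenced shifts, since spacing is immune to reference drift. Unchanged spacing at higher pressure calls for regional maps and means my estimate shouldn't be applied. Narrowing that persists calls for a look at timing and lung condition.

When the narrowing reverses, fill in your calibration with intermediate fractions in random order, and give the gadolinium last.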